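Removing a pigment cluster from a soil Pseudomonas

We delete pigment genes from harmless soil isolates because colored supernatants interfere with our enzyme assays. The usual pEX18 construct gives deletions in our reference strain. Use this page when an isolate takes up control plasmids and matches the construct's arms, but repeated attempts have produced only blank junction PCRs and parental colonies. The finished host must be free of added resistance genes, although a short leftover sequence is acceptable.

The donor has probably been lost before crossing over, which neither additional plates nor stronger sucrose selection will correct. Give it a working replicon. This design comes from limited Agrobacterium experience, so pilot it first.

1. Check pVS1 maintenance, antibiotic sensitivity, sacB killing and visibility of both reporters, since native pigments can mask them.
2. Clone resistance and sfGFP, enclosed by same-direction FRT sites, between 1 kb arms in a pVS1 vector. Replication should provide more generations for exchange.
3. Include sacB, eforRed and a second resistance gene outside the arms, because drug resistance alone cannot separate recombinants from plasmid carriers.
4. Give roughly eight transformants separate overnight cultures in plain broth. Skipping this can leave too few plasmid-free cells.
5. Spread on M9 containing 10% sucrose and the internal marker's antibiotic, which favors cells keeping only the cassette.
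6. Restreak green colonies and reject any that redden, since they retain the backbone.
7. Amplify from beyond both arms to prove replacement.
8. Use an unstable Flp plasmid to remove the markers, verify its loss, and confirm the scarred deletion by sequencing.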